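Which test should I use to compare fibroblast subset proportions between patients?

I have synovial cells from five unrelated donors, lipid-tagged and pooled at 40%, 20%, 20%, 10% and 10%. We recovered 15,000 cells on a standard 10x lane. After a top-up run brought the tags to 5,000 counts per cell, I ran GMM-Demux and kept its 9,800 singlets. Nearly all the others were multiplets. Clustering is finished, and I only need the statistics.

Reassign your cells with deMULTIplex2 or demux_tags from CellBouncer before testing anything. They are the safer choices above about 100 tag counts per cell. GMM-Demux, like HTODemux, can get worse with additional depth, turning real singlets into apparent multiplets. If those losses differ among subsets or donors, every test inherits distorted proportions.

You removed about a third of your cells. Loading predicts 15 × 0.8% = 12% doublets overall. Your squared pool shares sum to 0.26, so tags should reveal only 12% × 0.74, or about 9%.

This behaviour has not been widely characterised, but unrelated donors let you verify it. Run several genotype demultiplexers on the expression reads, take their consensus, and score each tag caller's precision and recall. Look especially at barcodes that became multiplets after the top-up. A single genotype there indicates a false call.

Check the new labels for a doublet shortfall and surplus unassigned cells as well. Both hashSolo and low-threshold hashedDrops can accept true doublets, whereas hashedDrops at its defaults can withhold good cells. Skip further sequencing, which mainly helps sparse or noisy tags, then recluster and rebuild your proportion table.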